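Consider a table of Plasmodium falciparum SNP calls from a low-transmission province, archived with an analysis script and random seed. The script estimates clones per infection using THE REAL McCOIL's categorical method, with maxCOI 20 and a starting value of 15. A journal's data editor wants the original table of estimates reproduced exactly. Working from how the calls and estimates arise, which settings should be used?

Keep the archived settings, including the cap of 20. One haploid clone yields one allele per SNP, so no heterozygous calls should imply about one clone. Yet in low-transmission falciparum simulations, these settings put some such samples in the teens, which is why a fresh analysis would begin with a locally realistic cap. It follows that estimates depend on settings as well as calls, and changing the cap makes a different analysis. The editor wants the same one. Rerun the script with its original seed and software version, and compare the tables row by row.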